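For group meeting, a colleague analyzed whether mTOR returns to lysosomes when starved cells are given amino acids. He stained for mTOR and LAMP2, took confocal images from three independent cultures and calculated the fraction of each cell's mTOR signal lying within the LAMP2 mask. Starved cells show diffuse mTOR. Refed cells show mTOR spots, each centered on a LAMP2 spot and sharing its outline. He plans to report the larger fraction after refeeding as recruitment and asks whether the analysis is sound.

The analysis suits these images. His fraction is a Manders coefficient, which counts protein only where the organelle marker is present. It underestimates recruitment when protein gathers next to its target, for instance on vesicles that stop alongside it. In that case, a measure of nearness is needed. Here, however, the mTOR spots have the same centers and outlines as the lysosomes, and starved cells have no spots to miss. The accumulated protein lies in the very pixels he is counting, so he should keep the coefficient.

To finish, he should subtract background, segment LAMP2 by one rule throughout, and divide the summed mTOR intensity within that mask by the sum over the whole cell. As usual, he should confirm that the mask occupies a similar share of the cell in both conditions, because a larger mask collects more diffuse signal. The statistical comparison should use one mean per culture and condition. A consistent increase can be reported as recruitment of mTOR to LAMP2-positive compartments.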